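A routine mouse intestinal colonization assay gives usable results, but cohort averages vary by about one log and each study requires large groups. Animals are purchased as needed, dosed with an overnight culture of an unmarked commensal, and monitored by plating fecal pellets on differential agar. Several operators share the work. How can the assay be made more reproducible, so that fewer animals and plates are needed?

The likeliest source of a one-log shift between cohorts is the resident microbiota of each shipment, so start with the animals. Order the same strain, sex and age from one vendor barrier room, acclimate for one to two weeks on a fixed diet, and mix bedding before randomizing to cages.

Next, replace overnight cultures with single-use frozen aliquots from one large, titered batch, after confirming that they colonize comparably. Plate the dose every time.

Differential agar may also be counting residents of the same species, which can keep your strain out while making colonization look successful. Plate pellets from every shipment before mixing bedding, and exclude carrier cages or analyze them separately. If your commensal is Staphylococcus aureus, residents can even share its multilocus sequence type, so spa type several colonies per mouse against your stock. A spontaneous rifampicin- or streptomycin-resistant derivative, checked for fitness against the parent, removes the plate background if residents are sensitive. You can then spot 10 microliter drops of a whole dilution series on one plate.

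To find out how much operators contribute, have everyone process the same split pellets blind. Differences above about 0.3 log call for retraining. Standardize collection time, pellet weighing, homogenization and time to plating.

Run controls in every cohort, including a sham-dosed cage, balance operators across groups, and analyze log counts with cohort as a block and cage as a random effect. This alone may shrink your groups, because cohort shifts drop out of the comparison. Favor more cages with two or three mice each. For strain comparisons, competing distinguishable strains within each mouse saves the most animals. If variation persists, consider a defined-microbiota colony.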